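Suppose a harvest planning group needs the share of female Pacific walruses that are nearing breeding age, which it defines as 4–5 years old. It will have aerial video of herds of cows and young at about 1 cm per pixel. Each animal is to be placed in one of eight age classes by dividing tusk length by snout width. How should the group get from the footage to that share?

Start with what the camera records. Seen from the front, a tusk of length L tipped by an angle θ out of the image plane spans about L cos θ. Nodding leaves snout width W unchanged, so the measured ratio is about (L/W) cos θ. A 30° nod in either direction removes about 13%.

This geometry probably explains why animals placed at 4–15 years from one acceptable still tend to come out older on an equally good or better frame. Across all eight classes, about a third of assignments change, some downward.

The loss vanishes as θ approaches zero, so compare many frames per animal and measure the most perpendicular. Choose by pose, because choosing the longest reading also selects measurement noise.

Next, an error matters only if it crosses a class boundary. Keeping just 0–2, 3–5 and 6+ years cuts disagreement to about one in twenty, although single stills can leave 3–5 slightly inflated.

Finally, ratios at 4–5 and 6–9 years overlap by about half, so even perfect views cannot isolate your target. Give the planners the best-frame 3–5 share, explaining that it is a broader group containing both sexes.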